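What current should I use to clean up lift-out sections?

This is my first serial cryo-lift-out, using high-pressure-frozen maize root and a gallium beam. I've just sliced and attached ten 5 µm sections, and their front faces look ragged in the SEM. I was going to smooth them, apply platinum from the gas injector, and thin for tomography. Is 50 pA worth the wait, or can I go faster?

You can use 1 nA, provided you cap the tops first. Fresh sections have bare tops, whose bumps probably print into the face even at 50 pA. Your coating then inherits the grooves, and the lamella develops curtains.

Deposit organometallic platinum straight onto the tops for about 20 seconds, polish the faces through that layer, and then coat them for about 60 seconds at the milling angle.

Reports are qualitative and labs disagree, so test one section. Cryo-TEM should reveal a platinum edge without voids and few thickness streaks.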